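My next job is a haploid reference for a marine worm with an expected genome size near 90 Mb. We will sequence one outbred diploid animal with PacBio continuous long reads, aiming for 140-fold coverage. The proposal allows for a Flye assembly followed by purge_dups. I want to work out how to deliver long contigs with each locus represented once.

If one purge gives low duplication and adequate contiguity, I am done. If many haplotigs, the redundant allelic contigs, survive, I have a reason to go back to the reads. Purging doesn't rebuild contigs, so the draft could be more fragmented than my data require.

Repeatedly removing haplotig reads and reassembling eventually leaves none flagged, and contiguity typically climbs at first. That experience comes from Flye on roughly 60 Mb tunicate genomes with Nanopore coverage above 100-fold. With a worm and PacBio reads, I can't assume real sequence will survive. The loop also hasn't been compared with re-purging and joining contigs, so I need a baseline.

1. I will purge the first draft again and set it aside without joining anything.
2. I will flag haplotigs in the current full assembly with purge_dups, reviewing the cutoffs every round because depth falls as reads leave.
3. I will align the reads uniquely with LAST and last-split. The target must include the haplotigs, or their reads would land on the retained alleles.
4. I will remove reads aligning to haplotigs and assemble the rest from scratch.
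5. I will repeat steps 2 to 4 until none are flagged, saving every assembly.
6. I will reject rounds that lose appreciable BUSCO completeness, then choose the best balance of contiguity and few duplicated BUSCO genes. That may well be an intermediate round.
7. I will measure that round and the baseline identically, keeping the baseline if the loop is no better.

BUSCO can miss lost repeats, so I will also map the unfiltered reads to my choice. Joins that no reads span suggest misjoins, and new regions at twice normal diploid depth suggest collapsed copies. If either appears, I will restore the affected reads or take an earlier round. Otherwise, I will accept the chance of small losses and deliver that assembly.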